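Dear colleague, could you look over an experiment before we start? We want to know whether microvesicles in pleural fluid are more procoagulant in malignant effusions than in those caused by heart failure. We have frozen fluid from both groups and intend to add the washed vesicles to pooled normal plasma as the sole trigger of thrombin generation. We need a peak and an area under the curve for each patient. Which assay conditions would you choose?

Plan around your weakest samples. Weak vesicles from plasma give unfinished curves and poorly reproducible long lags even without corn trypsin inhibitor, because tissue factor pathway inhibitor (TFPI) in the pool damps them. Treating a pool free of corn trypsin inhibitor with TFPI-blocking antibody completes those curves. Use that combination, and withhold added phospholipid so that it cannot mask group differences.

Pleural vesicles lie outside the established use, so begin with a low-activity sample and a vesicle-free blank in treated plasma. If the first returns to baseline and the second never rises, assay both groups that way.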